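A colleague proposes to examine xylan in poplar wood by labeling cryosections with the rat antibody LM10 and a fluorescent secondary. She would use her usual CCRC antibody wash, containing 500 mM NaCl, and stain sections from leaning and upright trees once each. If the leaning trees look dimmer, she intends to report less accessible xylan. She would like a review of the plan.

Check the wash first. In Arabidopsis LR White sections, LM and JIM antibodies bind less consistently at 500 mM NaCl. Poplar cryosections may or may not share this problem, but if they do, dimness could mislead her.

She should label adjacent known positive sections at 100 and 500 mM, about three slides each, with matched conditions and no-primary controls, on two days. The alternative to try for washes and secondary is 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. If specific labeling is stronger or more repeatable there, she should switch.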